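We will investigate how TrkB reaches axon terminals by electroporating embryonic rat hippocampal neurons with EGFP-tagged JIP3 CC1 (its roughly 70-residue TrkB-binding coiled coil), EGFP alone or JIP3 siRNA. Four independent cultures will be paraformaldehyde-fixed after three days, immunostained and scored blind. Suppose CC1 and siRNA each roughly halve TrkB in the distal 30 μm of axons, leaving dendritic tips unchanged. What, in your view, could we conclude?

Let's start with what each manipulation does. The siRNA lowers the amount of JIP3, while CC1 should compete with endogenous JIP3 for TrkB. Their likely artefacts differ, so an siRNA off-target effect would not readily explain why the fragment gives the same result. Unchanged dendritic tips also argue against a cell-wide loss of TrkB or generally sick neurons.

Now we should ask whether CC1 might jam JIP3-dependent transport generally, with TrkB as one casualty among many. For that, it would need to tie up the motor or disable much of the endogenous JIP3. A short coiled coil could have other partners, but this one lacks the separate leucine zipper that binds kinesin light chain, and competition for its known partner, TrkB, is the simpler explanation. Even if other cargoes fell, TrkB localisation would still depend on JIP3. This would matter mainly if we claimed that only TrkB was affected, or attributed a downstream growth or signalling defect to it.

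We might also wonder about axon length, since JIP3 supports elongation. However, we are measuring a fixed 30 μm at the tip, and a shorter axon gives TrkB less distance to travel. Modest shortening is therefore an unlikely explanation for a halving, and we can check it in the same images.

So we can conclude that JIP3 is needed for normal TrkB accumulation in distal axons, with no detectable requirement at dendritic tips under these conditions. The CC1 result supports a role for the JIP3–TrkB interaction, most plausibly linking TrkB to kinesin-1 for anterograde transport. Fixed cells show where the receptor ends up, so live imaging would be needed to demonstrate the transport step directly. The remaining half could reflect incomplete inhibition or other routes, such as Slp1/Rab27B/CRMP-2, so we should not infer that JIP3 carries exactly half of axonal TrkB.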